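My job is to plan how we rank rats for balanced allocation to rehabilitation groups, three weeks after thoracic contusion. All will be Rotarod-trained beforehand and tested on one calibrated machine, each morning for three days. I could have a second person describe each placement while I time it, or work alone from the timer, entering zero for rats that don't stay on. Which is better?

People would usually fret about differences between machines, but we have only one.

The timer, however, reports ability only if something else happens too, and a measure like that files some capable subjects among the incapable. Fungal geneticists see this when mutants fuse normally but yield few colonies, probably because the fused cells stall or die.

Here the rat has to be willing. Perhaps a third to a half won't try after contusion, training notwithstanding, although that estimate rests on little. I would rank good walkers alongside paralysed animals, and groups balanced on paper might differ in fact.

I'll take the second person, and have them record attempts separately from my times. We'll define an attempt now as grasping with the forepaws and working to stay on. A rat that tries but cannot support itself gets 0 s. One that won't try after two rested retries gets a refusal code and no latency. I'll rank on attempted trials, and distribute persistent refusers evenly using their open-field walking scores.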